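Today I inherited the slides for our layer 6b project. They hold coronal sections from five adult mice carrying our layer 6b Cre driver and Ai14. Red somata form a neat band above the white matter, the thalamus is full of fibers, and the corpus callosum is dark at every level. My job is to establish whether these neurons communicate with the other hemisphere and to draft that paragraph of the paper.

I am tempted to treat the thalamus as my positive control, but it only proves that I can see densely packed axons. Thin callosal fibers could be invisible in all five mice. Nor can I spot arriving branches in a cortex that has its own red processes.

I need a stronger label that starts on one side. I will begin with 200 nL of AAV2-CAG-Flex-ArchT-GFP and perfuse after three to four weeks. Separate mice will receive motor, somatosensory or visual injections, since areas may differ. I will include large injections, because a blank after a small one means little.

After verifying that the green somata are also red and lie only in layer 6b of the injected hemisphere, I will image consecutive sections through the mirror-image cortex and the callosum. Contralateral branches count even if I cannot find their crossing, although they will not tell me what fraction of cells cross.

For now, my draft will say that Ai14 revealed no callosal axons and that a contralateral projection remains possible.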